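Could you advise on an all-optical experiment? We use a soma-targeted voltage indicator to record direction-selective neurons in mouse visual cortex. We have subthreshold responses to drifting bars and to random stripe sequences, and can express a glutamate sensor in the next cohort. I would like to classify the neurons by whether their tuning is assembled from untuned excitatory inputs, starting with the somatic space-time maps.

A quick classification would wrongly treat every untilted map as evidence against that explanation. A voltage indicator reports pooled input just as an electrode does. Synapses with the same time course but different field sizes, orientations or surrounds can create almost as much tuning as staggered kinetics, without distinctively marking the somatic map.

Base the classification on the glutamate cohort. Establish each neuron's preference, image small synaptic regions, and use motion to identify inputs that are already tuned. Present independent black or white stripes at several orientations, scaled to cortical fields, until both halves of the data give matching maps.

Extract each input's kinetics, half-maximum width, long axis and surround. Regress these on receptive field position along the preferred axis, allowing for neuron and mouse. Add the fitted inputs, then make one property uniform at a time to see which carries the tuning.

This reasoning comes from feedforward simulations, and imaging noise may obscure real gradients. Label a neuron unresolved unless its inputs predict fresh motion trials. Inhibition will need its own measurement.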